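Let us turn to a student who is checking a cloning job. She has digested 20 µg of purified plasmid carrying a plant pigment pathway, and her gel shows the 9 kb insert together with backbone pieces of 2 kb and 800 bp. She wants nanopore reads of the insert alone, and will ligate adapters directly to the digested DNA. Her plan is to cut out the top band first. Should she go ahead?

She should. You would question size separation if she had a few dozen mixed-length templates to amplify and was fractionating because guessed efficiencies predicted a short-product takeover. In that setting, four purified ten-cycle rounds can preserve the range without sacrificing material. But look at what she has: micrograms of DNA, going straight into ligation. Nothing is being amplified, and she can afford the losses. The small fragments are visibly there and would use up reads. So she excises the 9 kb band, purifies it gently, measures it, and makes her library.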